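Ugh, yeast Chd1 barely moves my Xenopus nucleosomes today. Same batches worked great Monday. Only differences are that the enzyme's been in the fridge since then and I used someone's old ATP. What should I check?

Thaw a new Chd1 aliquot and use ATP you trust, and you'll probably be back in business. I'd suspect the enzyme slightly more, but four reactions will settle it. Run fridge and freshly thawed Chd1, each with old and good ATP, under Monday's conditions. Take 2 and 20 minute points and include a lane without ATP.

1. If only freshly thawed enzyme works, the fridge sample has aggregated, degraded or stuck to the tube, which happens readily with dilute protein. Replace it, and keep single-use aliquots in about 10% glycerol at −80°C.
2. If only good ATP works, discard the borrowed tube. ATP hydrolyzes with poor storage, and an unneutralized stock can acidify the reaction. Make 100 mM stock at pH 7, aliquot it and freeze it. If only the combination of both fresh reagents works, replace both.
3. If nothing works, remake the buffer and check that magnesium exceeds ATP, for example 5 mM MgCl2 with 1 to 2 mM ATP. Check the lane without ATP for extra free DNA too, since that competes for Chd1.

If the fridge tube is all you have, spin it hard for ten minutes, check the supernatant by SDS-PAGE and try three to five times more with good ATP. That may rescue a qualitative experiment, but don't use it for rates.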